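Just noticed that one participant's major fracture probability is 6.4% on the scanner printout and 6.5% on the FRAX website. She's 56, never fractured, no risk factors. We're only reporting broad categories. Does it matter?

No, it doesn't matter. Both values are well inside the low-risk category, below the usual 10% boundary, and a gap of 0.1 percentage points is far smaller than the uncertainty in the estimate itself.

It most likely comes from rounding of age, weight or BMD, or from slightly different FRAX versions. Use the same source for every participant, name it in your methods, and carry on.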